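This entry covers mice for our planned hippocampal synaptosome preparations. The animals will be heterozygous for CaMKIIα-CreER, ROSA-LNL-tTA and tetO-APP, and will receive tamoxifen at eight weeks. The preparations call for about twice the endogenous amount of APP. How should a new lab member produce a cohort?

1. Breed the cohort as planned. Cortical human APP is undetectable when this cross uses ztTA, but ours uses ROSA-LNL-tTA, which gives a sufficient two to three times endogenous APP.
2. Include spare animals, since roughly a tenth may die after dosing.
3. Inject fresh tamoxifen intraperitoneally at 180 mg/kg on five consecutive days, so that CreER removes the stop cassette and tTA turns on APP.
4. Collect hippocampi 14 days after the first injection, when APP is elevated, and proceed to the synaptosome preparation.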